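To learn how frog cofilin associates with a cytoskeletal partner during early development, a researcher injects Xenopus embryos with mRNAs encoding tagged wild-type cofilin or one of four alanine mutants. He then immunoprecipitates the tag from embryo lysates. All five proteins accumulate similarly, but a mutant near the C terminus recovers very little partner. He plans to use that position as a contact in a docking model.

A model built now could place a dispensable residue at the interface.

Question 1. How could that happen?

Answer. The substitution might increase inhibitory phosphorylation at distant S3, reducing binding indirectly.

Question 2. What should he add?

Answer. He should test wild type and every mutant with and without S3A, measuring partner and phospho-S3 per unit of precipitated cofilin. Singles are compared with wild type, and doubles with S3A.

Question 3. Which outcome justifies the model?

Answer. Loss on both backgrounds supports a contact if folding is intact. Increased phosphorylation with rescue by S3A points to regulation.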